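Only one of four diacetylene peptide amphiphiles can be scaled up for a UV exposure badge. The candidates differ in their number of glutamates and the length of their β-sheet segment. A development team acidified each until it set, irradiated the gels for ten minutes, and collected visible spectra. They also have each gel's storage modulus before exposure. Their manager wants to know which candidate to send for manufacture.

**1. How do differences among these spectra come about?**

Each spectrum reflects both the molecule and the packing it adopted at its gelling pH. Diacetylenes apparently join only when suitably oriented, and taking away charge to force a gel can hinder them. A pale candidate might therefore perform well as a neutral liquid.

**2. What must the team measure before choosing?**

They should irradiate every candidate at about 5 mM in water with no salt added, starting at pH 7 however fluid it is, and including pH 5 and 9. From spectra gathered between 30 seconds and 60 minutes, they should compare total absorbance over 400–700 nm, refine each candidate's pH, and rank the candidates at their own optima. High A640/A530 identifies ordered blue product, though neither metric yields true conversion. Evidence for a neutral optimum is thin, so the bracketing matters.

**3. Could the existing moduli break a tie?**

They could not, because initial stiffness does not identify the best reactor, and a longer β-sheet segment can even suppress polymerization. The finalists should instead be rescreened with the badge's actual salts and light source.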